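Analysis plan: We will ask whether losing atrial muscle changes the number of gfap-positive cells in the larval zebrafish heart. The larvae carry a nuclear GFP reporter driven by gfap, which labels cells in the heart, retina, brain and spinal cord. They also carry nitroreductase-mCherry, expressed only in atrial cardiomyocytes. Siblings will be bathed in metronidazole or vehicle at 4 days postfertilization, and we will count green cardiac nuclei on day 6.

Treatment and interpretation: A metronidazole bath confounds a cardiac experiment when nitroreductase is expressed in the central nervous system as well as the heart, because cells then die in both places. In these larvae, gfap drives only GFP, which does not activate the drug. The enzyme is confined to atrial muscle, so ablation is confined there however widely the drug spreads. We will bathe the larvae as scheduled, treat each larva as one observation, and report the difference in cardiac nuclear counts between groups with its confidence interval.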